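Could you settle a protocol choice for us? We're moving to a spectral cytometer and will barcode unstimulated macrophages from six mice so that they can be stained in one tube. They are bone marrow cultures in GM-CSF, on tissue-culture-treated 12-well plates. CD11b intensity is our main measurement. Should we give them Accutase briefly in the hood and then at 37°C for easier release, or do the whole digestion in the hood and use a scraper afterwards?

A quick run with the 37°C option could present a harvest-induced change in CD11b as the phenotype of all six mice. The warmer, longer treatment shifts intensity somewhat compared with cold, enzyme-free detachment. Barcoding and spectral unmixing come afterwards and cannot undo it.

Take your second option. Time the Accutase for 10 minutes at room temperature, staggering the plates so that none runs over, and gently scrape up the cells still attached. CD11b should then be comparable to an EDTA harvest. Record viability and cell numbers before pooling, because they may differ from what warm digestion provides.

Reserve extra barcodes for sister wells given EDTA on ice for 15 minutes and then scraped. After debarcoding, apply matched live-cell gates and compare each marker you will quantify. Expect moderate differences in F4/80 and some subset frequencies. Flag anything exceeding replicate variation as harvest-dependent, without treating the harsher EDTA preparation as the truth.

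Write the room-temperature digestion and the EDTA barcodes into your first run.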